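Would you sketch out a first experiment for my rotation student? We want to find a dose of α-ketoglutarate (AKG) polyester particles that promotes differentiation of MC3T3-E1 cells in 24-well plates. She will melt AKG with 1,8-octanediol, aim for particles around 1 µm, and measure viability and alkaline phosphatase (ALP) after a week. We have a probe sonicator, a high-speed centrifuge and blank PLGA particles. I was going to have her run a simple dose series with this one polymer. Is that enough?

An AKG polyester releases about one diol with each AKG, so an ALP reading always reflects the whole formulation. This becomes a problem when someone chooses 1,10-decanediol for slow release, since those particles can lower ALP in your cell line. Your student is using octanediol, whose particles raise it. A simple dose series is enough, and she has no need to compare diols.

1. Melt 1 g of AKG with 1 g of octanediol, and stir under vacuum at 120 °C for 36 hours.
2. Dissolve the product in dichloromethane, precipitate it into methanol, and dry it. Do the solvent work in a fume hood.
3. Dissolve 50 mg of polymer in 1 mL of dichloromethane. Emulsify this into 10 mL of 2% polyvinyl alcohol with the probe sonicator for 2 minutes. Sonication gives particles roughly ten times smaller than homogenization does, and more ALP at half the dose or less.
4. Transfer the emulsion to 50 mL of 1% polyvinyl alcohol and stir overnight so that the dichloromethane evaporates.
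5. Spin at 16,000 × g, wash the pellet, and check the particle size. Dry and weigh an aliquot to find the stock concentration.
6. Dose around 20 µg per well, for example at 10, 20 and 40 µg, keeping the medium volume constant. Include untreated wells and wells with matching amounts of your PLGA particles.
7. On day 7, measure viability and ALP, and normalize ALP to cell number. Repeat with independently seeded cultures.
8. Carry the best doses into a longer culture and stain for mineral, because ALP is only an early marker.

Have her go ahead with the one polymer, and select the smallest dose that reproducibly increases ALP per cell and mineralization without reducing viability.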